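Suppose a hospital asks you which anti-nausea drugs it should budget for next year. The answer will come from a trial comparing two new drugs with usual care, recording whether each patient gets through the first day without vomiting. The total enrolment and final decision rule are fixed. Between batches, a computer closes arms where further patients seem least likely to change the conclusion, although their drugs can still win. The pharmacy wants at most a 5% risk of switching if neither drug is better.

A quick fixed-size calculation could understate the risk of buying a drug that adds nothing. Dropping arms by expected loss can inflate familywise error, probably because an arm closed on a lucky streak keeps its flattering estimate. So first confirm that the design without dropping has error to spare. Then simulate equally effective drugs with dropping switched on, and lengthen the first stage, batch by batch, until false wins are at most 5%. Check power. Only afterwards should you tune an early stopping threshold, and then validate everything on fresh simulations.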